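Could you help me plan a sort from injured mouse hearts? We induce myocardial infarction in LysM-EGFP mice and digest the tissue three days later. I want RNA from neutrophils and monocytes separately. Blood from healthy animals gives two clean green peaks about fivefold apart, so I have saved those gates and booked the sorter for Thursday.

First, stain a day-three heart digest and identify the populations without EGFP. Among CD11b-positive cells, gate Ly6G-positive, Ly6C-intermediate neutrophils and Ly6G-negative, Ly6C-high monocytes. Then overlay their EGFP histograms, running healthy blood at identical settings as a control.

The reporter follows lysozyme promoter activity, which can shift with activation and maturity. In established splenic Listeria infection, these two peaks largely merge. That does not tell us what happens in an infarct, and neither does healthy blood. Use brightness gates only if the heart populations separate. Otherwise, sort on the antibodies.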